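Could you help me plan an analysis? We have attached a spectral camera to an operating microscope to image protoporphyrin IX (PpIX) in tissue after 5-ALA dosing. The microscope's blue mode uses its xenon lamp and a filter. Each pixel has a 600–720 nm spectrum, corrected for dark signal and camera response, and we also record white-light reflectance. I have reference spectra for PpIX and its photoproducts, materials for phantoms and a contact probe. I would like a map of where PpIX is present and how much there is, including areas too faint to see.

The choice that matters most is the background model. Some of your lamp's red light passes the excitation filter and reflects off the tissue. This leakage grows with wavelength, can outweigh autofluorescence and remains after both of your corrections. The usual falling baseline cannot follow it, so the mismatch widens your uncertainties and probably lowers weak PpIX estimates.

1. Fit every pixel with F(λ) = a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60, where Pₖ are your photoproduct spectra. Require a and cₖ to be nonnegative. Leave b₀ free, and allow b₁ to be positive or negative, since the balance changes between pixels.

2. Inspect residuals from PpIX-free phantoms, normal tissue and specular highlights. Add curvature or a measured leakage spectrum only if a pattern persists. The underestimate from a falling baseline is inferred, so gauge it by adding known PpIX signals to blank spectra and fitting both ways.

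3. Calculate the covariance s²(AᵀA)⁻¹ from the design matrix A and residual variance s². Obtain the 99.99% confidence half-width h for a, which is about four standard errors if you have many spectral channels. Display each pixel with opacity max(0, 1 − h/a), using zero when a is zero. A fixed concentration cutoff would mislead you because blood greatly raises the detection limit.

4. For concentration, divide the fluorescence by Rx·Rm^p, using calibrated reflectances at 465–485 nm (Rx) and 625–645 nm (Rm). Determine p, limits on the correction factor and the concentration scale from phantoms with realistic absorption and scattering. Do not rely on this correction below about 1% blood.

5. Image a dilution series with matched blanks, requiring a contrast-to-noise ratio above three, and compare your values with the probe.

Experience with this approach is limited, so those checks matter. They validate a PpIX measurement, but they do not establish diagnostic accuracy against histology.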